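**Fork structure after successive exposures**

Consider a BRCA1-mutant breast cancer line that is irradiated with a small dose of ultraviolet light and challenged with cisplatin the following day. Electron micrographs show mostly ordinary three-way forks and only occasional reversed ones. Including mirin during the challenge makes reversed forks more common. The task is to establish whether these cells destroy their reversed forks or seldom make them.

The earlier irradiation is the telling detail, because a genotoxic pre-dose can increase PRIMPOL repriming, which competes with reversal. Mirin affects this pathway too. It reduces visible gaps and may favor reversal, so rescue is possible even where little was being degraded. Such redirection is still hypothetical and rests on few cell lines.

Two independent measurements carry the decision. First, assay degradation on fibers from identically treated cells. Pulse with IdU for 20 minutes and CldU plus cisplatin for 60 minutes, then measure IdU lengths on two-color fibers. Cisplatin alone should produce roughly 30% shortening that mirin prevents. Second, count reversed forks in challenged, BRCA1-restored cells without mirin, with and without irradiation. Replicate enough to see a modest decline.

Score internal daughter-arm gaps throughout, verify them with S1 nuclease, and test whether PRIMPOL depletion brings degradation back.

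Conclude degradation when mirin corrects both shortened tracts and low reversal. Favor suppressed formation when tracts stay intact, gaps increase and protected cells also lose reversal. Short resection remains possible, since fibers cannot resolve it.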